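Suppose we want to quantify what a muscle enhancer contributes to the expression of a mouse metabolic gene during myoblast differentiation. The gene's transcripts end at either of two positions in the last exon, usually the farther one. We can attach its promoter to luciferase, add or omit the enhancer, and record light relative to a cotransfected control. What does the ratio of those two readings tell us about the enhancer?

Light comes from transcripts that are both made and processed. Write activity as kTp, where T is transcription rate, p is the fraction cleaved and polyadenylated, and k covers stability and translation. Let the enhancer multiply T by t, and multiply p at the gene's weak proximal site by r.

With the standard SV40 polyadenylation site, p is already about 1. The readings without and with the enhancer are A = kT and B = kTt. Thus B/A = t, and r never appears.

Now replace SV40 entirely with the proximal site, keeping the native promoter. The readings become C = kTp and D = kTtpr. Net output is D/C = tr, so output can rise even when t = 1. Dividing gives r = (D/B)/(C/A). Measure all four equimolarly and report D/C too, because a low B inflates r.

The algebra assumes constant k, so insert only about 100 base pairs and compare decay after actinomycin D. Biological precedent is sparse, so confirm that read-through falls. Finally, perturb the chromosomal enhancer and measure isoforms and total mRNA before and during differentiation. There, transcripts skipping the proximal site can end distally, leaving the total unchanged.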